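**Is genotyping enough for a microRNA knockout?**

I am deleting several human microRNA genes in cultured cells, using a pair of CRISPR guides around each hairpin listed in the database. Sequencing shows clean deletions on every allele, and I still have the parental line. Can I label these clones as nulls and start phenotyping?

**Best answer**

First measure each mature RNA in the clones and parental cells, using a synthetic RNA pool without the target as your blank. Genotyping shows only that the annotated gene is gone.

Older assemblies leave out most ribosomal DNA (rDNA), so a short microRNA may have sources that its annotation misses. For example, miR-1275 and miR-4466 are listed on chromosome 6 but also match transcribed rDNA, whose hundreds of copies your guides would leave intact.

Search a telomere-to-telomere assembly with each mature sequence, because a hairpin query can miss these matches. If extra hits appear, realign any available raw reads with multimappers kept and rDNA filters disabled. Nascent reads that run past the shared sequence can show which loci are transcribed.

Treat those loci as candidates, since they may yield no mature RNA. Reports are mixed, and deleting the annotated miR-1275 gene can remove its RT-qPCR signal despite the rDNA match. Check your own cells: the blank-corrected ratio of clone to parental abundance estimates the share made elsewhere.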